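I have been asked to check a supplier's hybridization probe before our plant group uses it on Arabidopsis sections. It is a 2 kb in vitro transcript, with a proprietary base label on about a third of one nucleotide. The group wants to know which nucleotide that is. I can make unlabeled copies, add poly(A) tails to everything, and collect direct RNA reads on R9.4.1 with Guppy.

My first instinct is to total the errors for each letter, but a probe could easily carry biotin on C. On this platform that label drives up errors chiefly at U, and so does pseudouridine. A large U total would leave me unable to choose between C and U.

What I need is each site's change from its own baseline. I'll prepare two unlabeled copies independently and compute mismatches / (matches + mismatches) at every position. I'll start by subtracting the control rates, although another normalization might prove better. After sorting, I'll compare the letters in the hundred highest sites with those in the hundred lowest, looking for the one favored at the high end.

This recovers the modified base on one heavily substituted synthetic template. Our probe has another sequence and perhaps another label, so I'll call the answer a candidate. I'll also make a copy with one part biotinylated CTP to two parts CTP. If it doesn't return C, or my unlabeled copies give similar enrichment against each other, I'll request mass spectrometry. Otherwise, I'll give the group the base that ranking selects.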